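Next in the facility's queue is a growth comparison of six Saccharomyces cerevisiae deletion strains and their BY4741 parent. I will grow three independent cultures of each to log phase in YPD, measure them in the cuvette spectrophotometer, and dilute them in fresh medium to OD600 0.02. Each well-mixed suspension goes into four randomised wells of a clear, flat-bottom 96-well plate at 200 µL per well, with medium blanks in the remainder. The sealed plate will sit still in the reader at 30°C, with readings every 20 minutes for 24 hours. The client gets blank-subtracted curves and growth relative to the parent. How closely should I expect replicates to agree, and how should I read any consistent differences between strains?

The obvious worry is that yeast will settle in an unshaken plate. They will, but a well-mixed suspension over a flat bottom should form a fairly even layer whose optical density still rises with biomass. BY4741 is essentially non-flocculent, so I have little reason to expect patchy deposits, and intermittent shaking could make matters worse by gathering cells into the centre. A deletion that causes clumping could be an exception, though it would probably reveal itself through ragged curves and poor agreement between wells.

The seal and lack of mixing will limit oxygen, but these cells mainly ferment while glucose lasts. That makes the early comparison useful, while the late plateau says little about respiratory growth. Sealing also limits evaporation, and randomisation keeps edge or temperature effects from consistently favouring one strain. Starting from log-phase cultures should remove most differences in recovery time.

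My cuvette OD of 0.02 will read lower in the plate, so the first few points will be close to blank noise, and dense cultures will read disproportionately low. Between those limits, I expect wells from one culture nearly to overlap, with growth rates within a few percent. Independent cultures might differ by five to ten percent, though those figures are estimates. The three cultures are my replicates, with the four wells averaged within each.

I will run the plate as designed. A slope difference that recurs in all three cultures and clearly exceeds their scatter can go to the client as a real difference in growth relative to the parent in static YPD at 30°C. A time shift with the same slope could instead reflect lag or fewer viable cells per starting OD, and a different plateau could reflect cell size as well as yield, so I will not describe either as slower growth.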